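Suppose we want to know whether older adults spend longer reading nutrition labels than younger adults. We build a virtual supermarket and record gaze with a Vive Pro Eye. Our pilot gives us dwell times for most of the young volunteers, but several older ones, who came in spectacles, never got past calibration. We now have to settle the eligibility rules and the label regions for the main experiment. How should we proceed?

You might blame their prescriptions and write spectacles into the exclusion criteria. But then your older group would be a peculiar slice of its population, possibly because of a bit of rubber. As this headset goes on, frames tend to press its lower light-blocking flaps against the lenses, covering the infrared illuminators. The wearer may still see perfectly well.

So invite those people back. First, warm the headset, since fog also spoils tracking, particularly on cold days and in the first session. Nobody has established how long this takes, so check that spectacles and headset lenses remain clear when worn. Second, and please underline this, fold the flaps down, away from the lenses, as you ease the headset on. Confirm at every fitting that the frames haven't pushed them back. Third, calibrate with spectacles on. If that fails, take the headset off, inspect for flaps and fog, refit, and repeat. Their own contact lenses are the next resort.

Now validate. Show head-fixed targets across the positions and depths of your labels. For each, drop the first half second and keep the next second. Compute the angle between the gaze vector and the eye-to-target vector. Its mean is accuracy, and its standard deviation is precision. Count identical consecutive samples, which can conceal lost tracking, and examine each eye, because combined gaze can mask a bad one. Refit if you couldn't tell a label from its neighbor.

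Expect errors of around a degree, growing away from the center. Spectacles worsen both measures and bring occasional misses of five degrees or more, which could masquerade as an age effect. Size your regions from pilot data that include wearers.

Most should now calibrate, though the support for these fixes is informal, and reflections or frames may defeat some. Count who still fails after refitting, and only then write your eligibility rules.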